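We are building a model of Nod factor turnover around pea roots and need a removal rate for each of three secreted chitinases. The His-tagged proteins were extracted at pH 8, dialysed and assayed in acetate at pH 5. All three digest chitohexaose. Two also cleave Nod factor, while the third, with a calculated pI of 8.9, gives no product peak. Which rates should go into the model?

The third protein was extracted within one unit of its pI and tested only in acid, so its zero is uncertain.

At low conversion, product accumulates as

[P] = t × f[E] × kcat[S]/(Km + [S]),

where f is the fraction of enzyme surviving purification. A missing peak can therefore reflect small f or poor catalysis at that pH. Chitohexaose has its own kinetic constants, so its cleavage excludes neither possibility.

It follows that you should address both terms. To protect f, extract cold at pH 7.5, elute with 600 mM imidazole at pH 7.5, and immediately add one volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. To address catalysis, dilute this fresh, undialysed enzyme strongly into 25 mM potassium phosphate, pH 7.0. Support for this remedy comes from one enzyme, so check yours against an empty-vector preparation.

If products appear, keep conversion below 25%, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E] across three purifications. Enter those constants with their assay pH, and test the model on knockout roots if available.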